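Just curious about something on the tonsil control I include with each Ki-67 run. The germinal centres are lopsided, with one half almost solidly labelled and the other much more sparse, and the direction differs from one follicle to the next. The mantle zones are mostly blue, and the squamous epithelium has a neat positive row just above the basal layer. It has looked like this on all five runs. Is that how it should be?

Yes, that is exactly how a good tonsil control should look. Germinal centres are polarised into a dark zone, packed with dividing centroblasts that nearly all label, and a light zone, where centrocytes undergo selection and fewer are cycling. The direction varies because follicles tend to face their nearest crypt or surface epithelium, and your section cuts each at a different angle.

The mantle zones are blue because they consist mainly of resting B cells. In the squamous epithelium, most proliferation happens in the parabasal layer, while the basal cells divide infrequently, so that row is right too.

Five matching runs suggest your staining is consistent. Keep an image of one as a reference and watch the weaker nuclei in the light zone, since they will fade before the dark zone does if sensitivity slips.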